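If you analysed sugar chains for a living, you would expect an enzyme sold for removing galactose in a given linkage to remove it. But some zebrafish egg chains end in galactose attached to another galactose, and the usual bovine enzyme leaves them alone, correct linkage notwithstanding. You would score the sugar as missing.

Notice what is general here. A reagent encounters its target together with the neighbours, and success in one neighbourhood doesn't certify the rest.

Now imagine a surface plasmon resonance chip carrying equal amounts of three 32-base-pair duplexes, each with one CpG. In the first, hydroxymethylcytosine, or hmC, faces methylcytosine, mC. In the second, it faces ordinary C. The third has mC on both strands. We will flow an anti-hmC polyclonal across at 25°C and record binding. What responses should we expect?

You may be counting one hmC, one hmC and none, and predicting two equal signals and a blank. But we have again put the same target beside different neighbours. The antibody is our enzyme, hmC our terminal sugar, and the opposite cytosine our adjoining residue. An unfavourable neighbour would make a fully modified channel look nearly empty.

Sugars can't tell us which neighbour that is. Gel shifts can: one polyclonal binds hmC/mC and hmC/hmC, yet barely binds hmC/C even when concentrated, and barely binds mC/mC. We don't know the reason, and another antibody on a chip may differ.

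So tentatively expect one strong channel and two weak ones, and don't take the blank third channel as proof that the antibody counts faithfully. Add hmC/hmC and C/C surfaces, plus single-stranded hmC as a positive control. Then run a concentration series and compare the first two channels directly. A gap between them, with mC/mC still quiet, would show dependence on the opposite strand.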